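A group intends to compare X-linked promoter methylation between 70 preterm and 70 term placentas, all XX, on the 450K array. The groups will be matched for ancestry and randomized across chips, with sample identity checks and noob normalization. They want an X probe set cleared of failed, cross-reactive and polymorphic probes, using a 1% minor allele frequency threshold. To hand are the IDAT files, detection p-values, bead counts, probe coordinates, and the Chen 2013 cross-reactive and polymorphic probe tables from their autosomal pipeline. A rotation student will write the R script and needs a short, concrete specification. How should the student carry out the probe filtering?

Because every placenta is XX, the groups have the same X copy number, so sex cannot produce different intensities or failure rates between them. X inactivation will give intermediate methylation at many promoters, but detection p-values depend on total intensity, so those probes will not be penalized. Ancestry matching limits differences in variants under the probes, and randomization keeps chip effects from tracking gestational age. Cell composition will differ between preterm and term tissue, which matters for interpretation but gives no reason to filter the groups differently. One common mask will do.

The less obvious difference is between the X probes and the autosomal probes for which the pipeline was built. If its copies of the tables were trimmed to autosomes, or lack allele frequencies for X, the script would run without complaint and treat unannotated probes as clean. That is only a risk, but a few lines of code can settle it.

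Have the student begin by joining each table to the coordinates by probe ID and counting X entries, including those with usable allele frequencies in the polymorphic table. If both have X coverage broadly in proportion to their autosomal coverage, carry on. If either does not, stop and substitute a genome-wide 450K annotation that covers X for that filter.

Then read the IDATs with minfi, run noob on the full array for samples passing the identity checks, and select probes whose coordinates are on X. Mark a measurement as failed if its detection p-value exceeds 0.01 or its bead count is below three or missing. Drop probes failing in more than 5% of samples, which means eight or more if all 140 remain, and set the remaining failed measurements to missing. Next remove every listed cross-reactive probe, followed by probes with a variant above 1% minor allele frequency at the CpG or single-base extension site, using frequencies appropriate to the cohort's ancestry. The script should save the retained IDs, the filtered beta matrix and the number removed at each step.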